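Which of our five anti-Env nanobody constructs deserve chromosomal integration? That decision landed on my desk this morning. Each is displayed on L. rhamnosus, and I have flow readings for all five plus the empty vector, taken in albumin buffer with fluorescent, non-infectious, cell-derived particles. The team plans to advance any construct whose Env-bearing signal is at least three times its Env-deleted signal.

A shortlist drawn up now could discard good constructs. The denominator may be inflated, since Env-deleted particles can cling to lactobacilli more than Env-bearing ones, probably via producer-cell glycoproteins and bacterial lectins. Before choosing, I'll rerun every strain with both p24-matched stocks, with and without 50 mM methyl-α-D-mannopyranoside during binding. The denominator should shrink roughly four- to sixfold while capture persists. Support for this is limited, so I'll confirm it for each construct; mannose-recognizing binders need sugar omitted. Then I'll apply our cutoff and rank by Env-bearing signal above the empty-vector strain.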